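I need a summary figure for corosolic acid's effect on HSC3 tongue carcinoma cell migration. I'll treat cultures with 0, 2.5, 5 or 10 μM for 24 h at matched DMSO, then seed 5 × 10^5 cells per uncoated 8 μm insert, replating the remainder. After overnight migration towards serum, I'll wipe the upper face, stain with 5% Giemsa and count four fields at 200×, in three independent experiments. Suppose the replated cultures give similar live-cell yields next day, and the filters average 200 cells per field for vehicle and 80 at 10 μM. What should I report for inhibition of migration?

The replated cultures are the telling detail here. A filter count depends on how many live cells are present as well as how readily they move, so a compound that killed cells or stopped division could look like a migration inhibitor. For that to explain 80 cells against 200, the treated population would have to fall to about 40% of the vehicle population during the assay.

Your design rules out a difference of that size. Seeding equal numbers after treatment removes any growth difference from the first 24 hours. The replated cells then cover the same overnight period as the inserts, and their similar live yields show that delayed death, poor attachment or arrest has not appreciably reduced the treated population. The lower filter count can therefore be read as reduced migration.

Report 60% inhibition at 10 μM, calculated as (1 − 80/200) × 100, or equivalently migration at 40% of vehicle. Average the four fields for each insert, normalise to that experiment's vehicle, and give the mean and standard deviation with n = 3 independent experiments. Show 2.5 and 5 μM alongside it.

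Suitable wording would be: "Pretreatment with 10 μM corosolic acid for 24 h reduced HSC3 migration towards serum by 60% relative to vehicle, with similar live-cell yields in parallel replated cultures."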